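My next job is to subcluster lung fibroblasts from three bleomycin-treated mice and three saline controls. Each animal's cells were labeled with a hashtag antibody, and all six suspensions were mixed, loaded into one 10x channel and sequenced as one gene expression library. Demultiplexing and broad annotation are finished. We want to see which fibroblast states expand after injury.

Do I need to screen other cell types for library-wide shifts first? That matters when conditions are prepared as separate libraries, where genes such as Cmss1 and Cdk8 can rise in one and mimic a treatment state. These six mice share a single library, so no difference between libraries can be separating bleomycin from saline. I'll use my usual gene exclusions, select variable features within the fibroblasts, and run PCA and clustering. Then I'll use the hashtags to compare state proportions, with each mouse as a replicate.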